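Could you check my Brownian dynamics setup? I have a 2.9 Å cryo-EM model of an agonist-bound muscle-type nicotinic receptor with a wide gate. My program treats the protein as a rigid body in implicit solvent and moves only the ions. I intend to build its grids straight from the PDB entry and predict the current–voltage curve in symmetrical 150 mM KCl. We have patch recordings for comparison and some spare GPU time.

A curve from that entry alone could show rectification that the receptor lacks, with far too little inward current. A rigid protein acts like a completely restrained one. If its extracellular side windows are too tight, they will limit ion supply however wide the gate is.

Spend the GPU time preparing the geometry.

1. Build an all-atom membrane system and ease off the backbone restraints. Tether the agonist at about 0.25 kcal/mol/Å².
2. Run roughly four field-free trajectories of 1 µs each. The extracellular domain can take hundreds of nanoseconds to loosen.
3. Drop everything before domain RMSDs, hydration and the pore, apical and window radii stabilize.
4. Commit to two or more later conformations with water-filled pores and typical windows. Collapsed pores are unusable.
5. Build rigid grids from each, and from the PDB entry, then calculate currents at both polarities.

Judge the inward and outward limbs separately against your recordings. The limited evidence for this preparation comes from all-atom simulations, so the PDB-entry control is your check on how much it matters in Brownian dynamics.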